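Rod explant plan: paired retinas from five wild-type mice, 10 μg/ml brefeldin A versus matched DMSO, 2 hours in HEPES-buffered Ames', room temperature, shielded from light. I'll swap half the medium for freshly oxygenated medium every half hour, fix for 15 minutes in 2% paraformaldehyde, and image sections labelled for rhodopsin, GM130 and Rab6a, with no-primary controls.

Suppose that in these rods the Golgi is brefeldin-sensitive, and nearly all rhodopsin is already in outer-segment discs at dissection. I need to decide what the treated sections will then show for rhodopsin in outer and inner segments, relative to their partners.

Let's put the existing stock of rhodopsin beside the flow through the Golgi. A mouse rod holds roughly 50 million molecules and renews its outer segment over about ten days. Two hours therefore replaces a little under 1% at body temperature, and perhaps a third of that at room temperature. Brefeldin blocks new delivery but doesn't pull rhodopsin out of finished discs, so even a complete block leaves the outer segment with over 99% of its partner's content.

Could we see a backlog in the inner segment instead? Our rough rate gives one or two hundred thousand new molecules per rod, which would be retained in the endoplasmic reticulum and merged Golgi membranes. That might be detectable at high gain, but it is spread thinly beside a pool hundreds of times larger. Control rods also carry rhodopsin in transit, and their export is slowed by the cool incubation, which narrows the difference further.

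We should also ask whether toxicity could change the staining. It would have to damage rods enough to disrupt their membranes or compartments within two hours. Death from brefeldin generally takes many hours of sustained stress, and we have cool tissue, regularly refreshed oxygenated medium and a partner retina sharing the handling. That makes it an unlikely explanation for any difference.

So we expect outer-segment rhodopsin to look essentially the same in treated and control sections. Inner segments should remain faint in both, with any small Golgi-associated signal becoming more diffuse after treatment and at most a slight overall increase. The evidence that the drug worked will be redistribution of GM130 and Rab6a, which may persist as scattered puncta. Unchanged outer-segment staining would not mean that rhodopsin bypasses the Golgi. To test delivery itself, we would need to follow newly made rhodopsin with a pulse label.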